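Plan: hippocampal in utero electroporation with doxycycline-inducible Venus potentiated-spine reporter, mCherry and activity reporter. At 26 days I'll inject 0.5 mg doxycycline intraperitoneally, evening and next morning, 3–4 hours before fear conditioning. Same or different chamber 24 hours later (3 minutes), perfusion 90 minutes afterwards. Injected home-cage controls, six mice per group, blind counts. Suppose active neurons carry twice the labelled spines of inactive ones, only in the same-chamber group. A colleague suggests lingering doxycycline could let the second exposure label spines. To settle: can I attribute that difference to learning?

Your colleague's mechanism needs enough doxycycline to remain about 27–28 hours after the last injection. With a mouse half-life of roughly 3–6 hours, I'd expect a few percent of the peak or less, although tissue drug and reporter transcripts may last longer. That residue would then have to double the visible spine count within 90 minutes.

Your different-chamber group tests this more directly. Those mice have the same residual drug and transcripts, and a novel chamber strongly drives hippocampal activity and plasticity. If the second exposure labelled spines appreciably, their active neurons should be enriched too. They aren't, so carryover is an unlikely explanation. The same comparison argues against highly electroporated cells simply being brighter for both reporters.

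The remaining limit is what was learned, since the hippocampus encodes a chamber even without a shock.

So yes, you can reasonably attribute the difference to learning during the conditioning session: neurons that acquired more labelled spines then are preferentially active on return to that context. Describe it as a correlate of contextual learning, and check that freezing distinguishes the chambers. You would need an unshocked same-chamber group only to claim that it reflects the fear association specifically.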